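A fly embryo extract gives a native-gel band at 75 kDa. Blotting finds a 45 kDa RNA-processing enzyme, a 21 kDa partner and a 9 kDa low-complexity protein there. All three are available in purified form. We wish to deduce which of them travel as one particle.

Migration reflects shape and charge as well as mass, plus detergent and lipid for membrane proteins. A disordered subunit can therefore lift this trimer far above 75 kDa. Self-association can independently bring that subunit to 75 kDa. Since blots report only position, a trimer and a mixture can look identical.

It follows that positions must be measured. Run each purified component and each verified, reconstituted complex beside the extract under matching conditions. Retain candidates that co-migrate, then test binding by co-immunoprecipitation. Laboratories disagree about these effects, so check them on your gel.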